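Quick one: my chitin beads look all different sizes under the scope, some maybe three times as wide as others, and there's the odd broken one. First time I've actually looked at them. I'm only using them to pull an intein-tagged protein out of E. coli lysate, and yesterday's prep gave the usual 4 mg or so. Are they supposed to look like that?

Yes, that's normal. Chitin resin is made with a broad spread of bead sizes, so a threefold range in diameter is unremarkable, and most bottles contain a few broken beads. The chitin-binding domain sticks to chitin whatever the shape of the particle, and uniformity hardly matters when you're simply capturing, washing and cleaving. Your usual 4 mg is the best evidence that the resin is fine, so carry on as you are.

Breakage only becomes a nuisance when there are enough fine fragments to slow the column. If that ever happens, suspend the resin in several volumes of buffer, let the beads settle and pour off the cloudy liquid, repeating two or three times. To keep them intact, mix by inversion or gentle rocking, since stir bars grind them, and store them at 4 °C without letting them freeze or dry out.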